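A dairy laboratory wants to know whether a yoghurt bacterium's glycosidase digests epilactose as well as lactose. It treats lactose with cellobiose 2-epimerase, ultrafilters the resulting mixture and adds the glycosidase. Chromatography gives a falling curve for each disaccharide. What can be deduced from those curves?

Suppose only lactose, L, is hydrolysed, but epimerase passes the filter at concentration E. Below saturation, epilactose, P, follows

dP/dt = −kP + k′L,

where k = (kcat/Km) × E and k′ describes the reverse conversion. As hydrolysis removes L, P's half-life approaches 0.69/k. Thus P vanishes without being a substrate.

At equilibrium the terms cancel for any E, so detecting epimerase requires adding fresh lactose to filtrate and watching for conversion throughout the assay period. With interconversion excluded, matching release of mannose, epilactose's distinctive product, establishes digestion.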